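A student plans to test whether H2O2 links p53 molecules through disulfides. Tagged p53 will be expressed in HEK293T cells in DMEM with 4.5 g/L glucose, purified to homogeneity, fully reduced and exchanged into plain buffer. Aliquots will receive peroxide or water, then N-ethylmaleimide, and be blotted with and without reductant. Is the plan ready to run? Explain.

Model answer: A fixed challenge follows a period of rich feeding, which invites the question of whether earlier growth will shape the response. Probiotic E. coli, for example, can die in serum after rich broth yet multiply in it after minimal medium, by an unknown mechanism.

Such carryover needs something that retains the earlier state. When intact HEK293T cells receive peroxide, high-glucose culture suppresses p53 complexes, probably by fuelling enzymes that remove disulfides. Here, however, peroxide meets a pure protein. The cells, their enzymes and their NADPH are gone, and reduction has reset its thiols.

The plan is therefore ready. Culture glucose matters for peroxide treatment of living cells, but this student can keep the usual medium. Treat the aliquots, block them, and score high-mass bands that increase with peroxide and return to monomer with reductant.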